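To someone sequencing ancient DNA, a plentiful library that maps well looks like a success. But enzymes added to clear away uracil-containing by-products also attack the sample's own uracils, its evidence of antiquity. That signal can disappear from one end of the molecules. A helpful enzyme can thus erase the evidence while leaving the quality checks intact.

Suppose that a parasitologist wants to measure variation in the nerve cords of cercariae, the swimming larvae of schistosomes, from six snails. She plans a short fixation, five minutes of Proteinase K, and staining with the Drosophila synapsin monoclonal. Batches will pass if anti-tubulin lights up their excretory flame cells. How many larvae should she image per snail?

Before counting replicates, she should notice that her measurement also comes after an enzyme that cannot tell obstacle from evidence. Her flame cells are the healthy library, and her neural signal is the uracil. Brief digestion often abolishes tubulin labeling in nerves while flame cells shine on. Every batch could pass with its cords underestimated, and more larvae would only repeat the error.

Synapsin staining is sensitive to Proteinase K too, probably because the epitope is digested. She should omit the enzyme, fix for 2 hours in 4% formaldehyde, and permeabilize for 20 minutes in 1% SDS in PBS. Batches should pass on visible neuropil, head cords and commissures, and two tail cords. She can then set her sample size from the variation in a pilot prepared this way.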